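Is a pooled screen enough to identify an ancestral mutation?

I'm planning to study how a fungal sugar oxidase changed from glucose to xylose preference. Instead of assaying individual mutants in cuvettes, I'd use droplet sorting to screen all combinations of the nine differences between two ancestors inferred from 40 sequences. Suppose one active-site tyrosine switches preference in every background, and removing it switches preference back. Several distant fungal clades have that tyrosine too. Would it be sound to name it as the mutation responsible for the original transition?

Best answer

Crediting the mutation that switches the ancestor is the usual approach, but it assumes that the mutation really occurred on that branch. Your library inherits its nine differences from the reconstruction. Screening every combination tests their effects thoroughly while leaving their timing untested.

The known example is H150M in flowering-plant salicylic acid methyltransferases. It reproduces an ancestral shift, yet drops off the branch in a more densely sampled reconstruction. Both reconstructions show the shift, and the mutation works in both backgrounds. Sparse sampling probably merged later independent gains, though alignment, tree or model differences could also be responsible. Nobody has established how common this is elsewhere, so treat it as a risk for your recurring tyrosine.

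Spend the hours to days of computing before you order the library.

1. Collect all available homologs, including transcriptome sequences, and map the site across them. No safe sample size is established.
2. Rerun your pipeline unchanged. Read the site's posterior probabilities at both ancestral nodes, and count the independent origins of tyrosine.
3. Repeat with your original 40 and a few random subsets to see whether placement follows sampling.
4. See whether placement survives another plausible tree or model.

If it moves, a workable next step is to re-estimate both ancestors from the enlarged set and build the library from the new list of differences, which is still an inference. If you must prioritize, start with replacements within 10 Å of the substrate that most descendants conserve. The support for that filter is thin, resting mostly on one methyltransferase replacement. It could miss distant contributors and says nothing about timing.

Call tyrosine a likely historical cause if it produces the shift and stays on the branch with one origin. If it moves later, call it only sufficient and screen the revised candidates. If placement is unstable, depends on the tree or model, or lacks enough homologs to check, call it sufficient with unresolved timing.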